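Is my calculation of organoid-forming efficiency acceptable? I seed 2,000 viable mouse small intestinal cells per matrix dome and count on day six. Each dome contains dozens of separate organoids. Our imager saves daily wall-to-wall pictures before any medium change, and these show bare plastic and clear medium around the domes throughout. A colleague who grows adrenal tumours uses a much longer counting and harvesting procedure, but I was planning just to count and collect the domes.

The standard approach is to count and harvest the dome, and its weakness is that it misses anything growing elsewhere. That matters in adult pheochromocytoma cultures, where migrating cells can form organoids outside the matrix from about two weeks, while those inside contract into a dense cluster that is easily miscounted. This may explain your colleague's procedure.

Your daily pictures already cover the whole well and show nothing outside the domes. Your organoids are also separate structures within the gel, so go ahead with your plan.

Focus through the full depth of each dome and count every organoid once, using the same size threshold for all wells. Check the seeding images so that you do not credit clumps as growth from single cells. Efficiency, as a percentage, is the organoid count divided by 2,000 and multiplied by 100. Average the replicate domes for each independent culture, and state that you counted on day six.

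To harvest, remove the medium, dissolve the domes in cold recovery solution and pellet the organoids as you normally would.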